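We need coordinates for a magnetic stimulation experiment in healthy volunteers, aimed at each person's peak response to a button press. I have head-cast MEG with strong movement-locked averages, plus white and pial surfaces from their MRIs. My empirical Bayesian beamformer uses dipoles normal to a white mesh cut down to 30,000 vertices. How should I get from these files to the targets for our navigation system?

Settle the dipole directions before exporting anything, because that choice can move a peak by around a centimeter.

Rebuild the model with link vectors. From the full pial surface, pick exactly the vertices that survive in your white mesh, and reuse its faces. Subtract each white position from its paired pial position and scale the result to unit length. Leave the sources on the white surface, assign these directions, and calculate fresh lead fields.

This alters orientations by some 25°, comfortably beyond the 15° or so that good MEG can discern. Borrowing normals from the uncut white mesh, or averaging neighboring ones, alters them by only some 10° and is unlikely to give you a better-supported model.

Next, run the beamformer on identical data with the old and new models. Note who gains more than 3 in free energy and who loses more than 3, and compare the methods across volunteers with random-effects inference. Export peaks from the favored model in each person's MRI coordinates, recording how far they shifted.

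The evidence behind this is narrow and concerns fit, so check each target against the individual's anatomy.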